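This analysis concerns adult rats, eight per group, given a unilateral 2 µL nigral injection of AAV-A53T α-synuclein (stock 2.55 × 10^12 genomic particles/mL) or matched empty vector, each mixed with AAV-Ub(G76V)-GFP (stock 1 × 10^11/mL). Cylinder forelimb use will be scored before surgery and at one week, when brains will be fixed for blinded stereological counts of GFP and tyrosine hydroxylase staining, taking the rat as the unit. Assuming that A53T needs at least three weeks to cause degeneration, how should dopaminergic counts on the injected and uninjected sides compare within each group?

Dopaminergic counts should be about equal on the injected and uninjected sides in both groups, giving ratios close to one. Brains are collected at one week, well before the three weeks that A53T is assumed to need, and a careful 2 µL injection should cause only slight loss along the needle track.

The reporter is itself a proteasome substrate, so could it stress neurons enough to bring degeneration forward? That would require a heavy load acting within days. Its stock is about 25 times more dilute than the A53T stock, each rat receives less than 2 × 10^8 particles, expression is still rising at one week, and the protein is normally cleared rapidly. Both groups also receive it, so the empty-vector rats would reveal any toxicity of its own. It should not alter the counts.

We will report each rat's injected-to-uninjected ratio, with group means and confidence intervals, and expect forelimb use to remain near baseline. Greater GFP accumulation in A53T rats alongside preserved counts will be read as impaired clearance preceding neuronal loss.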